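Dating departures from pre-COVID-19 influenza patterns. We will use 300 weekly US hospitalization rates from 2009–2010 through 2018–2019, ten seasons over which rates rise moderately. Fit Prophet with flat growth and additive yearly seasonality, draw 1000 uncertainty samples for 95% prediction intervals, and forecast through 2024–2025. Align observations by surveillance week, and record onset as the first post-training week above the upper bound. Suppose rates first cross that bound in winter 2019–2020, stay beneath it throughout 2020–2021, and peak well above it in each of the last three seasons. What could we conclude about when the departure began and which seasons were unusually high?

Let's start with what moves a hospitalization rate: infections, their severity, and how often patients are tested. Our alarm responds to any of these lifting one week above the band.

Now imagine that COVID-19 never happened. Rates were already rising, but flat growth anchors our forecast near the middle of the training decade. By 2019–2020, continued drift would put us above that baseline by roughly 60% of the whole training rise, and by the final seasons, roughly all of it. That could easily produce a modest first crossing, though it would less easily explain very large peaks.

We also get about 30 chances per season to cross a pointwise bound, and Prophet's constant noise variance understates the variability of winter peaks. An ordinary early or severe season could trigger it. Meanwhile, even influenza's disappearance in 2020–2021 could never trigger an upper-bound rule.

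So we cannot date the departure to 2019–2020. That crossing most likely reflects existing drift and ordinary variation, especially if it precedes March 2020. The last three seasons are high against the decade's average, but may not all exceed its continued trend. We should refit with linear growth, check false alarms on held-out pre-pandemic seasons, and test both bounds on a log scale. The likeliest real break is the 2020–2021 collapse.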